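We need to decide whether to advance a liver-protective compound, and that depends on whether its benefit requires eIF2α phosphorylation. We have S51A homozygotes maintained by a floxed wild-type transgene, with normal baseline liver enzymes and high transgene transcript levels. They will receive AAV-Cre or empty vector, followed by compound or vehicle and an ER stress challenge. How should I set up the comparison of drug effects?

Add heterozygous, transgene-positive littermates given empty vector, and measure the reference drug effect in them. They have an endogenous wild-type allele. Your empty-vector homozygotes may make little wild-type protein despite their transcript levels, and can fail lethally under stress. A compound that needs phosphorylation could then look equally weak in both original arms, misleading your decision.

Pilot both genotypes with each vector through the full challenge, using humane endpoints, and sample before any group worsens. Calculate compound minus vehicle within each group, then compare each difference with the heterozygous reference, treating rescued homozygotes as potentially deficient.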